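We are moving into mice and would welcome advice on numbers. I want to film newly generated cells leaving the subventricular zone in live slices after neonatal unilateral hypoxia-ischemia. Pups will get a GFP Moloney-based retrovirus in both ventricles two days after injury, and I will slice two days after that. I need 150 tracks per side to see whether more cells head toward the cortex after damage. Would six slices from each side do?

Count green cells on both sides in a few pilot mice before fixing slice numbers. Injury kills the dividing progenitors this vector mainly labels, so equal sampling will probably leave the injured side short, despite its surviving stem cells expanding. The evidence is from a single rat model, and mice may differ.

Take R as injured over uninjured counts and prepare 1/R times as many injured slices. If six suffice contralaterally and R is 0.6, prepare ten. Before claiming more cortex-bound cells, multiply the fold change in their proportion by R and check that it exceeds one.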